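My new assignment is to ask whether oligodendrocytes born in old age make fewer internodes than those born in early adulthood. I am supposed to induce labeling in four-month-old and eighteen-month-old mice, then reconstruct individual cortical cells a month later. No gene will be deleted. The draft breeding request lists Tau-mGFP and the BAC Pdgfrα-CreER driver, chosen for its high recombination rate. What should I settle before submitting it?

The natural first move is to keep that driver, since it is reported to be progenitor-specific with Rosa26-YFP. With Tau-mGFP, though, it puts GFP throughout motor cortex and corpus callosum, for reasons unknown. I could age mice for eighteen months and have no cell to reconstruct. On limited evidence, dropping from four tamoxifen doses to one doesn't help.

I want the less efficient Pdgfrα-CreERT2 line, which gives countable cells with distinct internodes. The names are easy to confuse, so I'll verify that the stock is the 2008 transgenic.

The problem is known from one adult C57BL/6 colony, and I need to see how our animals behave. My pilot will use GFP and PDGFRα staining at day 7 and at one month. I want separable lineage cells, with next to nothing in same-genotype littermates given vehicle.

With a floxed gene, partial deletion would oblige me to confirm numbers using the efficient driver, EdU and CC1, without Tau-mGFP. Here there is no deletion phenotype to dilute. I'll request the 2008 line and start the aging cohort once the pilot passes.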